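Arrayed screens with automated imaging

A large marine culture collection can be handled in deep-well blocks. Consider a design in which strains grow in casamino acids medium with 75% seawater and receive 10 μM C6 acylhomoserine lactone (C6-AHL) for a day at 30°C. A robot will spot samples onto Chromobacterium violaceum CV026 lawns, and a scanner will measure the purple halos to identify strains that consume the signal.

This medium can erase the halo without any bacteria, so the scanner could flag every position as a hit. Use it only for growth. After 24 hours, centrifuge the blocks, aspirate the medium, and resuspend each pellet in 0.5 mL of 1× phosphate-buffered saline with 10 μM C6-AHL. Shake overnight at 30°C and spot the supernatants. Incubating cells in buffer does reveal true degraders. Reserve cell-free wells of buffer plus AHL in every block, and accept a block's measurements only when those wells produce strong halos.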